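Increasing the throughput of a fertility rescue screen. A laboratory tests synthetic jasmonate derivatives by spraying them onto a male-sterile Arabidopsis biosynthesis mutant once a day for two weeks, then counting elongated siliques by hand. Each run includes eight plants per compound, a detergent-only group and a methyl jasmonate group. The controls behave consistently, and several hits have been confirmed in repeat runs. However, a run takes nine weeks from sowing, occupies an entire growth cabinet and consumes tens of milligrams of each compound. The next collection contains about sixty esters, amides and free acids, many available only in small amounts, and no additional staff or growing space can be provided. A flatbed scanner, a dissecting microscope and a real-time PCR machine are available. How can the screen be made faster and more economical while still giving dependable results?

Prescreen on seedlings and reserve fertility rescue for the best compounds. Spraying can miss active acids and amides: even the hormone JA-Ile essentially fails, probably because little reaches the anthers.

1. Grow mutant seedlings on small agar plates containing 1, 10 or 50 µM compound, which needs under a milligram. Scan roots after seven days, and repeat once. Include solvent and methyl jasmonate controls, sealing and separating plates because volatile esters spread.

2. Check hits by JAZ10 qPCR after one to two hours of treatment, since toxicity also shortens roots. Add a six-hour sample for slowly hydrolysed esters and amides.

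3. Test the best ten by pipetting 5 µl of 0.5 to 2 mM compound onto marked bud clusters daily for five days, then scan the siliques a week later. Sow these plants first and pilot with JA-Ile, trying application inside buds if it fails. Unless identically delivered JA-Ile rescues, score negatives as inconclusive, even when methyl jasmonate works.

Include several seedling negatives and previous hits, because roots and flowers can respond differently.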